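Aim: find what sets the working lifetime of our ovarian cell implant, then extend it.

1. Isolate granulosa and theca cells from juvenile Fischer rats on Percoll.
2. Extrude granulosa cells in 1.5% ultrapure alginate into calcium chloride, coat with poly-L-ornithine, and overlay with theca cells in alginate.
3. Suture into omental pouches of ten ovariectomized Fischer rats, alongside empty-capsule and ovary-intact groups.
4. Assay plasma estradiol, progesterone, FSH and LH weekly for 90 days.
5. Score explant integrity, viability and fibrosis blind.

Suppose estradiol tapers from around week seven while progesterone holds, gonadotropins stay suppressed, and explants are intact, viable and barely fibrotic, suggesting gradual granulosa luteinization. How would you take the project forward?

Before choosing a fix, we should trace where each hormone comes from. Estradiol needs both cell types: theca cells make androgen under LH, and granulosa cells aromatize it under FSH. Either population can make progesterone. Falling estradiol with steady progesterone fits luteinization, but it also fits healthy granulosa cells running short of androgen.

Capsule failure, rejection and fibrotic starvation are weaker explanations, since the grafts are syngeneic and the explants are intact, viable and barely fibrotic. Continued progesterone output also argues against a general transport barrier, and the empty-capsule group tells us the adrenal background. Yet luteinization might be expected to raise progesterone, and here it is flat. Androgen shortage remains possible, but naming either cell type leaves us asking why it falters only after seven weeks. What else could change that slowly without affecting our scores?

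Both layers live in alginate, and we have assumed that an intact gel is an unchanged gel. Ours is crosslinked with calcium and sits for months in fluid containing calcium and phosphate, so it could gradually mineralize or change stiffness. That could disturb living cells without rupture or fibrosis, and nothing we score would register it. This does not explain why estradiol would suffer first, and labs differ on whether output from calcium-gelled implants declines at all, so we need to test it in our own capsules. Still, the crosslinker is easy to change, and any improved cells would go back into the same gel.

I would therefore compare calcium-gelled and strontium-gelled capsules from one cell preparation, with matching empty controls and weekly estradiol through day 90. We would also stain explants from about days 30 and 90 for mineral with von Kossa. Deposits and a taper only with calcium would implicate the gel and give us a remedy. If both groups decline, or progesterone rises, we turn to luteinization and androgen supply.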